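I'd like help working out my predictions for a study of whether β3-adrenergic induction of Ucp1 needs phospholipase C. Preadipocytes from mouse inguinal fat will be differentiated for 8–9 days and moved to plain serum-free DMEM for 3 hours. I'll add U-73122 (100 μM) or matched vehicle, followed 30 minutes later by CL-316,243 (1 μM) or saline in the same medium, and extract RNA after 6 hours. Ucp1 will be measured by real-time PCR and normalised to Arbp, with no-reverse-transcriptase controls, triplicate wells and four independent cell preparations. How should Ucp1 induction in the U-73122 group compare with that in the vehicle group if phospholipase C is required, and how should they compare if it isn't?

In principle, a requirement for phospholipase C would mean that CL-316,243 induces Ucp1 strongly with vehicle but weakly with U-73122, while independence would mean similar induction in both. That logic depends on the inhibited cells remaining otherwise healthy.

My main concern is the dose in this medium. U-73122 is normally used at roughly 1 to 10 μM, often for brief signalling measurements. It is a lipophilic, thiol-reactive maleimide that disturbs calcium handling and other proteins even in that range. You would apply 100 μM for 6.5 hours, with no albumin or serum thiols to absorb it. Adipocyte lipid may sequester some, but is unlikely to offset a tenfold or greater excess. Membrane damage, detachment and general loss of inducible transcription are therefore likely.

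Arbp normalisation would not protect you. An abundant, stable transcript can persist in injured cells, whereas Ucp1 induction needs intact signalling and new transcription. Neither matched vehicle nor no-reverse-transcriptase controls would reveal that difference.

I would expect Ucp1 induction to be greatly reduced or abolished with U-73122 whether or not phospholipase C is required, possibly with poor RNA yields, so this design cannot separate your hypotheses. Titrate roughly 1 to 10 μM alongside the less reactive analogue U-73343, checking LDH release, inhibition of agonist-stimulated inositol phosphate production and an unrelated response, such as dexamethasone induction of Fkbp5. At a tolerated, effective dose, preserved Ucp1 induction would argue against a requirement. Selective loss would support one, but needs confirmation by knockdown because U-73343 does not control for thiol reactivity.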